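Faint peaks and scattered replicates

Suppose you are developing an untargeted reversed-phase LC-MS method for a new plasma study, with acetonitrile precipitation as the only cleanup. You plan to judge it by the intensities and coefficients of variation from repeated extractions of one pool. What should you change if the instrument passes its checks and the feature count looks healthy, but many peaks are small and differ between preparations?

Acidify the plasma before precipitating it. Acetonitrile by itself gives slightly more features, but with less signal and more scatter. Starting at 1% formic acid lifts average intensity in both ion modes and improves repeatability, mostly for positive ions.

Do not try to rescue existing extracts with acid, which reduces scatter somewhat but leaves signal no higher. Start again from fresh aliquots. Add 5.6 µL of 10% aqueous formic acid per 50 µL, mix, and add acetonitrile after a fixed interval. Apply this to all samples, blanks and pooled controls.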